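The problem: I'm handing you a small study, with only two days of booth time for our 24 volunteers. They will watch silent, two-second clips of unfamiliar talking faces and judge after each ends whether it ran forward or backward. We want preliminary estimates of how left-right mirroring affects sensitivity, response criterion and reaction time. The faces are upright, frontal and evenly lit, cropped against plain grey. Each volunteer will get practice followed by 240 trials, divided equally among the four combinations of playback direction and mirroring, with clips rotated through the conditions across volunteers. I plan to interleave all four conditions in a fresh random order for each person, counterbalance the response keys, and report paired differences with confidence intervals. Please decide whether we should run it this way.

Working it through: Let's start with whether everyone fits into the booth. A two-second clip, a response and a short gap take about four seconds, so 240 trials need roughly sixteen minutes. With instructions, practice and changeover, half an hour each gives twelve hours, which two days can hold.

Now, what happens to a clip? Reversal changes the order of mouth movements and blinks, while mirroring swaps facial asymmetries and leaves timing alone. I'd worry if flipping also moved a shadow, turned a profile or reversed lettering, but these faces are frontal, evenly lit and on plain grey. They are also unfamiliar, so nobody has a remembered orientation to violate. Some clips will give away their direction more readily, but rotation across volunteers spreads those over all the conditions.

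The volunteer then sees that clip in a mixed sequence. Could interleaving hide a criterion effect by encouraging one decision rule throughout? People probably will use one rule, since they can hardly tell which faces are mirrored. But if mirroring makes movement look more backward, they will still answer backward more often for both playback directions, and your criterion estimate will register that. Blocking would invite drift and order effects without helping with this question.

Next comes the key press. People may decide before the clip ends, which could shrink reaction time differences. Still, every condition gets the same exposure, and time to respond after a complete viewing is a fair measure for this task. Allowing early answers would let viewing duration vary and muddy the sensitivity comparison. Any pairing between a side of the face and a response hand is covered by the counterbalanced keys.

Finally, each person contributes sixty forward and sixty backward trials per orientation, enough for usable sensitivity and criterion estimates. With 24 people, the intervals will extend about 0.4 standard deviations of the paired differences either way. A subtle effect may remain unresolved, but that precision suits preliminary estimates.

I'm confident the design answers what you're asking, so let's run it as you've described.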